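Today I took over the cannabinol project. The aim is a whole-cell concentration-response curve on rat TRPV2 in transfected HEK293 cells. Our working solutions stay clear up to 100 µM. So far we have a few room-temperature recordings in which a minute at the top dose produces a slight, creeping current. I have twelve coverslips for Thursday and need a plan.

I have two things to fix, size and speed. Heat sensitization should fix the size, but at room temperature the current could keep creeping for minutes, and fitting unfinished responses would distort the EC50. I must therefore keep the cell warm after priming it.

I will use one cell per coverslip, since heating reaches the neighbors, and calcium-free solutions with 5 mM external and 10 mM internal EGTA. At −70 mV, without drug, I will heat once from 25 to about 60 °C at 5 °C/s, watching for steep activation near 55 °C. Then the bath stays at 42 °C.

Holding at 0 mV, I will run −100 to +100 mV ramps every second, obtain a steady baseline, and take 10, 30, 60 and 100 µM each to a plateau. Baseline-subtracted currents get separate Hill fits at the two extremes. Vehicle and untransfected controls get the same heat.

Support for this recipe is thin, so I will confirm flattening with both time and dose before quoting an apparent EC50 for these conditions.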